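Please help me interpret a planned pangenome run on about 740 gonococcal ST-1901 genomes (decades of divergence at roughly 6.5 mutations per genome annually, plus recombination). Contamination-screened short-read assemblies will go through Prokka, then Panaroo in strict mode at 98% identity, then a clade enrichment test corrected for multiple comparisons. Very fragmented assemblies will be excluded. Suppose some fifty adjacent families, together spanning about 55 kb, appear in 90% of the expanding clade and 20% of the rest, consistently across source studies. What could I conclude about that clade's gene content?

Fifty neighbouring families with a shared distribution are best read as one large element. In gonococci, a block of about 55 kb strongly suggests the gonococcal genetic island, which is roughly 57 kb and encodes a type IV secretion system. You can confirm its identity by looking for the tra genes and insertion at the chromosomal dif site.

Could assembly or clustering manufacture the difference? Contig breaks lose scattered genes, particularly repetitive ones, but would hardly erase 55 kb preferentially in one part of the tree. You are also excluding poor assemblies and contamination, and the pattern recurs across source studies. Decades at 6.5 mutations a year amount to a few hundred changes in a 2.2 Mb genome, roughly 0.01%, far short of the 2% clustering allowance. Recombination can split individual divergent families, but is very unlikely to split fifty consecutive ones. Strict mode mainly prunes rare, poorly supported genes, whereas these are present in many genomes.

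The families are linked and the isolates related, so the enrichment may reflect only a few gains or losses followed by inheritance. It describes carriage without establishing why the clade expanded.

You could conclude that the expanding clade really is enriched for a roughly 55 kb accessory element, most probably the gonococcal genetic island, carried by 90% of its members against 20% of the other ST-1901 genomes.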